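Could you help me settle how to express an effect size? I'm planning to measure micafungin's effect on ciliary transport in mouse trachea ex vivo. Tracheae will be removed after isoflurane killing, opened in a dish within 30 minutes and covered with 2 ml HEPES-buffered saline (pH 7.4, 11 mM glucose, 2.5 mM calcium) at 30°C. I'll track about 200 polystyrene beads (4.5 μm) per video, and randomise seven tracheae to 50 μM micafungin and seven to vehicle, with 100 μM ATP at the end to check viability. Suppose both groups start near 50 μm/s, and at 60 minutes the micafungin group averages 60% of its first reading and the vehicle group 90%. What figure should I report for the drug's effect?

The natural figure is the drug group's change relative to the vehicle group's change. That is 0.60 divided by 0.90, or 0.67, a 33% reduction in bead transport speed. Quoting the 40% fall from baseline would credit micafungin with slowing that also happens without it.

That correction would mislead if the groups had different background rundown, or if the preparations were failing so badly that the control meant little. Here the tracheae are randomised, start at the same speed and share the same anaesthetic, buffer and temperature. A 10% loss over an hour is modest for excised tissue, and the vehicle group measures it directly.

The vehicle-adjusted figure therefore holds. Calculate each trachea's 60-minute speed as a fraction of its own baseline, compare the groups on a log scale, and back-transform to get a ratio and 95% confidence interval. Your sample size is seven per group, since the beads are subsamples. Report that micafungin reduced transport speed by about 33% relative to vehicle at 60 minutes, giving the 60% and 90% values alongside.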